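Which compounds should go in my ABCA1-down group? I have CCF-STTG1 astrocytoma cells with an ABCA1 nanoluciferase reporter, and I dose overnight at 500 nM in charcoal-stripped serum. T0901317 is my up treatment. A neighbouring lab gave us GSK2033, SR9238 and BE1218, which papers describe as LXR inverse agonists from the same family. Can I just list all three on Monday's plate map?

Run a dilution series of each in your cells before assigning it. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and put only those clearly negative at 500 nM in the down group.

Neither the label nor the family establishes direction. Expect GSK2033 and SR9238 to suppress this reporter, but provisionally treat BE1218 as a partial inducer, which could cancel their effect in a pooled average. The evidence is thin and reports disagree, so trust your own curves. Recruitment of the coactivator SRC1 to LXRβ is useful corroboration of activation.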